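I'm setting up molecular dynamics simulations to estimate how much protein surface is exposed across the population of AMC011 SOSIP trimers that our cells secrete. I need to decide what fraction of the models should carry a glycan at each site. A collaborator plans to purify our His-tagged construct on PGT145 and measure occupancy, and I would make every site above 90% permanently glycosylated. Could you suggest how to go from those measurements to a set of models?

Your inputs would come from PGT145-captured protein, while your models are meant to represent all secreted trimer. In BG505, that capture gives over 20% higher occupancy at a few sites than tag capture with size exclusion, including gp41 sites far from the apex. The antibody may favor more heavily glycosylated trimers, or underglycosylated monomers and dimers may stray into the tag route's trimer peak. Should AMC011 show a similar gap, your cutoff could erase real openings in the glycan shield.

BG505 can't tell you whether or where this strain will differ, so don't transfer its sites or subtract a set amount. Ask your collaborator to divide a harvest between PGT145 and Ni-NTA followed by size exclusion, and to compare every site. Use either value where they match within error, and check disagreements in another harvest.

For gaps that persist, treat neither value as definitive. Build two ensembles, each named for its route and glycosylated at that route's frequencies, and report exposure from both. Fix a glycan in every model only where both routes clear your cutoff.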